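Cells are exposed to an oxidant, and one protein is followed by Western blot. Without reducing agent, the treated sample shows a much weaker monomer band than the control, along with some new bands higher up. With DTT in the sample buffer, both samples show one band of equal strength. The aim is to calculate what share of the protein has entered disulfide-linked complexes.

A band's signal is the amount present multiplied by its detectability. Assume control protein is fully detectable monomer. After oxidation, let fraction f be complexed and fraction h remain monomeric but invisible to the antibody. Monomer signal becomes 1 − f − h, so its fractional loss is

L = f + h.

Thus L cannot give f, and h may be most of the protein. Reducing the lysate reverses both terms together. The upper bands cannot supply f either, because their detectability is unknown.

Size must therefore be recorded before detection is restored, which a diagonal gel does. Block thiols with N-ethylmaleimide before lysis and separate without reductant. Excise the lane and reduce it, starting with 500 mM DTT at 65 °C for 15 minutes and titrating until recovery plateaus. Run the strip into a second gel and blot.

At monomer height, the diagonal spot D is proportional to 1 − f, and the summed spots from larger species, C, to f. Hence

f ≈ C/(C + D), and h ≈ L − f.

These are rough estimates, since large complexes may enter gels poorly. Masking is inferred from qualitative evidence on one protein, so compare L with f for yours.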